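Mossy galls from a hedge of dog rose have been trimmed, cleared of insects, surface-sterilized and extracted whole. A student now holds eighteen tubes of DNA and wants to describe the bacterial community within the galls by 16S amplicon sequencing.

Each read begins as a template that the primers copied, and here most candidate templates belong to rose chloroplasts and mitochondria. A template's yield is roughly its starting number times (1 + e)ⁿ, for efficiency e over n cycles. Bacteria therefore gain ground only if host products amplify less efficiently or are removed.

Chloroplast-discriminating V5–V7 primers (799F/1193R) do the former, and size selection against the longer mitochondrial product does the latter. Together they may remove almost all host reads or leave over nine-tenths. Labs disagree, so sequence a few extracts first and classify the reads.

If rose persists, lower its efficiency further. Add oligos to the first PCR that match the persisting organelles' rRNA genes exactly and bacteria poorly. Give them higher melting temperatures than the primers, so they bind first, and 3′ C3 spacers, so they cannot prime. The disadvantage compounds each cycle, and blocking both organelles can enrich bacteria around twentyfold.

Retain size selection, and compare blocked with unblocked libraries for gain and missing taxa. Finally, divide the bacterial depth you need by your lowest bacterial fraction to set reads per sample.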